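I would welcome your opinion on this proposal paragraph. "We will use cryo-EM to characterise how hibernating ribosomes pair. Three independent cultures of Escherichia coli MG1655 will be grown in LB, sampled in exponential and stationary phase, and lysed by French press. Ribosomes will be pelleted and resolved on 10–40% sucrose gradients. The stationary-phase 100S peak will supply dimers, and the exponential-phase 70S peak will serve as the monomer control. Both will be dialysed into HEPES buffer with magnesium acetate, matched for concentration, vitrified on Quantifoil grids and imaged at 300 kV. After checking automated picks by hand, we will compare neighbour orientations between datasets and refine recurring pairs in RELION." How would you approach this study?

Your comparison depends on the particles collected as 100S still being paired when they freeze. Stationary-phase MG1655 is a suitable source, and a clear 100S peak would show that enough dimers survived the French press and pelleting. Contaminating disomes on mRNA are possible, but should be a minority in stationary phase and distinguishable by their bound tRNAs. Chance contacts from crowding are reasonably addressed by the concentration-matched 70S control.

The weaker point comes after the gradient. In E. coli, RMF and the short form of HPF promote a fairly fragile contact between the small subunits, without the direct bridge that long HPF provides in many other bacteria. Fractionation dilutes the dimers and separates them from free factors, and dialysis then gives them hours to dissociate. Magnesium helps preserve each 70S ribosome, but does not guarantee that two remain together.

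You could therefore image two samples consisting mostly of monomers, despite excellent gradient traces, good ice and correct picks. Similar neighbour orientations might then be misread as evidence that pairing has no preferred geometry. Alternatively, ribosomes adopting preferred orientations at the air-water interface could supply recurring pairs that were never biological dimers. The 70S control describes that background, but cannot tell you whether the 100S sample survived. Even visible RMF and HPF density would not prove that two neighbours were joined.

I would keep the design with two additions. First, stabilise part of the stationary-phase material with mild glutaraldehyde crosslinking in the gradient, quenching before dialysis and treating the 70S control identically, while retaining unfixed material to reveal fixation artefacts. Second, confirm the dimer fraction after dialysis, by analytical sedimentation or mass photometry, before committing microscope time. I am fairly confident that dissociation is a serious risk, although its extent will depend on your buffer and timing.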